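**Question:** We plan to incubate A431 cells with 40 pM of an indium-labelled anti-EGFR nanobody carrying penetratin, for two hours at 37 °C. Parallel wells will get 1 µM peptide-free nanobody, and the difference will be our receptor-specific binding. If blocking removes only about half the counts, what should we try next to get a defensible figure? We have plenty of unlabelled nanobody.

**Best answer:** Before chasing the half that stays, consider the half that goes. You are defining a contribution by what one blocker removes, and if that blocker touches another process feeding the same readout, both changes get the same label. Lake ecologists meet this with BES, an inhibitor of methane-making microbes. In oxygenated water it can also stimulate methane production, possibly by photosynthetic bacteria, so subtraction shortchanges the intended microbes.

Your second process is receptor-independent sticking, and the error would run the other way. Peptide-free nanobody can lower a penetratin conjugate's binding to nominally receptor-negative cells, perhaps because the nanobody portion helps make nonspecific contacts. The evidence is thin, and trace receptor might contribute, but you can't claim "at least half is specific". Adding blocker until the counts plateau won't settle it.

Next, run positive and negative cells, ideally an EGFR knockout of your line, each with and without blocker. Match cell amount, concentrations, time and temperature. Subtract the drop on negative cells from the drop on positive cells, propagating all four errors. This correction is unvalidated, so compare the two blocked values. If the positive cells retain more, titrate the blocker on both lines and call the estimate approximate.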